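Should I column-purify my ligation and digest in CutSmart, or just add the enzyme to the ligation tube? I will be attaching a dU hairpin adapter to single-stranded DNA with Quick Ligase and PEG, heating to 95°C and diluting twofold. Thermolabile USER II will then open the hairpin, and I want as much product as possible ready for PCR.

**Best answer:** Purify, then digest in CutSmart. Together those steps give about 85% cleavage, and the column costs only about 10% with picomoles of a roughly 100-nt product. Direct addition to your heated, diluted ligation opens about a tenth, for an unknown reason, even though free adapter cuts almost completely in fresh ligation buffer.

Check cleavage on a ligated oligonucleotide, using a denaturing gel and a matched no-enzyme control. Unless direct addition works in your exact workflow, use an RNA Clean & Concentrator column, then digest in CutSmart for 15 minutes at 37°C.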